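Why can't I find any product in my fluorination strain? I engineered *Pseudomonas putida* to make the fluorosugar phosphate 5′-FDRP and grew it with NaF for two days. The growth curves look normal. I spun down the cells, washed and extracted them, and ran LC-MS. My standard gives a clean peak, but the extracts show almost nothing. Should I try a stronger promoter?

Best answer: Your cells spent two days in fluoride, and you analyzed only the pellet. Most of the 5′-FDRP is probably in the medium. Charge holds a molecule back only at an intact membrane, and fluoride can damage membranes while growth looks normal. Before changing promoters, measure medium, wash, and pellet, using submicromolar standards for the medium. Multiply each concentration by its volume, divide by the fraction of a known spike recovered, and add the amounts. Finding product outside would show that your pathway works, although either leakage or export could have put it there.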